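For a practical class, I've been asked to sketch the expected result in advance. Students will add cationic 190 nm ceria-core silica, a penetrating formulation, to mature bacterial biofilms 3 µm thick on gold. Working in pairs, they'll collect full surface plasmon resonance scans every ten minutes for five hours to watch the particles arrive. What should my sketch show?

The textbook picture has material landing on an unchanging surface, but this surface is alive. A background that rearranges can subtract more from a signal than the newcomer adds.

Particles near the gold should move the dip to higher angles. In these films, however, it can move lower for about eight hours, penetration or not, probably as the base loosens. If I draw a rising angle, students may conclude that the particles stayed out or the film detached.

I'll draw a dip that slides lower in angle while growing shallower, and label the rising minimum reflectivity as the better early sign of penetration. I'll omit the waveguide feature, which they may never see or may lose midway. The handout will tell them to leave scans unrescaled, fit each minimum, and plot its reflectivity change from injection, minus a particle-free control.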